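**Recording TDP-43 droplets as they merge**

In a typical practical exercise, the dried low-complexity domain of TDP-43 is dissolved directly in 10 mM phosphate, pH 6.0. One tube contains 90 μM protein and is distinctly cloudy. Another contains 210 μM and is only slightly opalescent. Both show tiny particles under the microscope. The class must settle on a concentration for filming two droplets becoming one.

The tube with more protein is clearer, which suggests that growth has stalled. When concentrated, this sticky domain can form tiny, weakly scattering droplets that cannot fuse, even far above saturation. Dilute that tube twofold with identical buffer and watch several minutes for larger droplets and greater cloudiness. For filming, go lower still, since even the cloudy tube may only show sticking. Compare fresh 20, 40 and 80 μM samples at equal pH and age, choosing by how often contacts merge. Expect about 40 μM to work best, though evidence is limited.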